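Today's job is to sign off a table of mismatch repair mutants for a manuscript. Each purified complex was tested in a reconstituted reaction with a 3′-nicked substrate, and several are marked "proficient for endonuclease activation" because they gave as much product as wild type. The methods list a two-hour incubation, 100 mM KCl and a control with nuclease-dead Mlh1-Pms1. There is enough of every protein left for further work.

The single KCl concentration is what catches my eye. At 100 mM, a mutant can match wild type and yet activate Mlh1-Pms1 very poorly at 140 mM. The nuclease-dead lane only establishes which enzyme the repair requires, and it would be just as empty if a defect were being hidden.

I will ask whether the stated figure includes salt carried in with the proteins, then bring all tubes to true totals of 100 or 140 mM. Each supposedly proficient mutant goes beside wild type at both levels, in repair and in a thirty-minute nicking reaction lacking Exo1, RPA and polymerase. The totals must agree between those assays. After three independent runs, I will subtract background and express each mutant as a fraction of wild type under the same conditions. Any fraction that shrinks with added salt changes the entry to "salt-sensitive."

Little evidence fixes the upper level, so I will reduce it if wild type loses activity. The remaining mutants keep the word "proficient" only if the genetics agrees.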